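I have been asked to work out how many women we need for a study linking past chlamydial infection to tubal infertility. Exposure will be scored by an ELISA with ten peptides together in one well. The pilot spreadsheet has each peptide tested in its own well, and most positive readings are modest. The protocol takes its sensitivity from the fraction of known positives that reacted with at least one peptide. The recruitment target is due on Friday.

I cannot use that sensitivity yet. Pooled peptides typically give less signal than a serum's best peptide alone, even with excess antigen, probably because fewer antibodies bind with both arms. Strong peptides tolerate this, but modest ones like ours could lose twenty percentage points or more, leaving the study underpowered. Results differ between labs, so I will run the pool beside separate wells on the same sera, including weak reactors, and give it its own cutoff from negatives. The pool's sensitivity, confirmed on independent sera, goes into the sample size calculation.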